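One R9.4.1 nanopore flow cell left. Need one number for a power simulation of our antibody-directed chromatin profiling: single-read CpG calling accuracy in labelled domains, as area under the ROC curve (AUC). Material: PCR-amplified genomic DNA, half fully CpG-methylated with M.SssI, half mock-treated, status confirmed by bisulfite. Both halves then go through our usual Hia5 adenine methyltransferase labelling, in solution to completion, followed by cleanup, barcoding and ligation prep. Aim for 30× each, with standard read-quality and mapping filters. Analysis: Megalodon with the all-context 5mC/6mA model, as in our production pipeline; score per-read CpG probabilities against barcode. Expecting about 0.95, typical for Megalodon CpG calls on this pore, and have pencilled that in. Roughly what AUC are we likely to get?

Let's see whether the 0.95 carries over. The truth labels look fine, since PCR erases native methylation and bisulfite confirms the M.SssI step. Barcode misassignment should cost a point or so at most, and 30× gives plenty of calls, though depth does nothing for single-read accuracy.

That figure comes from DNA whose adenines are essentially unmodified, though, and yours will have nearly every one methylated. Both halves get Hia5, so it can't create a false class difference, but could it blur the real one? An R9.4.1 pore senses about five bases at once, so a nearby 6mA shifts the same current levels that reveal 5mC. At roughly 30% adenine, the chance of having none in the two bases on either side of a CpG is 0.7 to the fourth power, about a quarter. Over the wider window the network uses, hardly any site escapes.

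Does the all-context model rescue that? It can output both marks, but that doesn't mean it learned them packed together, and saturated 6mA beside 5mC is very unlikely to be well represented in its training. A uniform score shift would leave AUC alone, but these shifts vary with sequence, so the two distributions should spread and overlap. Quality filters may drop the worst reads, but the survivors carry the same marks.

For a rough size, suppose a quarter of sites stay near 0.95 and the rest fall to around 0.7. That lands in the mid-0.7s, although the 0.7 is my judgement. Real labelled chromatin will be less saturated, so this run probably represents your worst-affected stretches.

I'd replace the 0.95 with about 0.75, with a plausible range of 0.65 to 0.85, and use the flow cell as planned, treating the result as a conservative figure for labelled domains.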